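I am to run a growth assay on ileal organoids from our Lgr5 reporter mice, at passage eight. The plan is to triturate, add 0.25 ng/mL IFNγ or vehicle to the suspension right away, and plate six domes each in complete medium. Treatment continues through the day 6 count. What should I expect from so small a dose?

The dose is small, but it lands on tissue I will only just have damaged. Cells change quickly under handling, and the change is easily taken for their nature. Even tissue digested on ice for sequencing turns on stress genes that later look native.

Trituration is my digestion, so I would be measuring how wounded epithelium takes IFNγ. I should expect fewer organoids than with vehicle, and could misread that as growth inhibition. The analogy cannot give me the timing, but it is known: 0.25 ng/mL harms establishment within five minutes of disruption, and does not after 90.

I will plate without cytokine, wait 24 hours for margin, then count and dose. I will refresh on day 3 and remove IFNγ on day 5, since a fifth day of exposure can deplete Lgr5 stem cells. On day 6, I will record area alongside number.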